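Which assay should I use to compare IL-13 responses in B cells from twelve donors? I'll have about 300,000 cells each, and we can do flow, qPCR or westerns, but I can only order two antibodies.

Use flow for CD23 induction, and order antibodies to CD23 and CD19. If the B cells are already purified, swap CD19 for pSTAT6 (pY641) as a secondary readout. Alone, pSTAT6 can misrank donors, because some express more of a truncated IL-13Rα1 that triggers phosphorylation but dampens later responses.

Culture each sample with and without 20 ng/mL IL-13 for 24 hours, then stain, including a viability dye. Compare percent CD23-positive B cells, treated minus untreated, ideally running all twelve together. For pSTAT6, reserve two wells of 50,000 cells, stimulate one for 30 minutes at 37 °C, fix both in 2% PFA, permeabilize in cold 90% methanol and stain. Practice on spare cells and use V-bottom plates to limit losses.

If you have purified cells, qPCR for FCER2 (CD23) after overnight stimulation is a good alternative that needs no antibodies. Westerns would be marginal with so few cells.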